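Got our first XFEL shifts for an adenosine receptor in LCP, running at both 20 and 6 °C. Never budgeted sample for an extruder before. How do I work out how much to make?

Multiply flow rate by collection time, then add half again for losses. As a first budget, allow 300 to 400 µL of crystal-laden LCP per 12-hour shift.

1. Get the repetition rate, nozzle size and shot spacing from the beamline. Flow is nozzle area times spacing times rate, so a 50 µm nozzle with 100 µm spacing at 30 Hz uses 0.35 µL/min.
2. Aim for 20,000 to 30,000 indexed patterns per temperature. If 5% of pulses give one, 30,000 takes about 5.6 hours and 120 µL.
3. Add the margin, giving 180 µL per temperature. Halving the indexed yield doubles this, so crystal density is worth optimising.
4. Convert to protein. At 40% protein solution by volume and 25 mg/mL, each 100 µL needs 1 mg, so this example takes about 4 mg overall.

Check your lipid before scaling up. Monoolein cubic phase is only metastable below about 17 °C, so at 6 °C it can crystallise and clog the nozzle. Test extrusion cold with your real precipitant and cholesterol content, looking for birefringence between crossed polarisers. If it converts, try blending in or growing in 7.9 MAG. Ask for a helium environment too, since vacuum adds evaporative cooling.

Cold LCP that stays cubic can stiffen into a wider, lumpier stream, giving more hits but also more overlapping patterns. Your lipid may show no net gain, so make the full amount, then divide the beamtime using indexed patterns per pulse from a short run at each temperature.

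Make another 30 µL for those tests, and bring spare lipid and precipitant to adjust the consistency on site.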